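A cytometrist would assume that leaving out an antibody reveals its background. But mast cells in older marrow cultures bind antibodies indiscriminately, probably through their granules, and get counted as other lineages. Only an irrelevant antibody exposes this.

Similarly, in a light-based assay for tagged protein in delivery particles, untagged particles can glow, possibly by weakly activating the detection enzyme. Buffer blanks miss that. In both, I notice, the blank lacks a material with effects of its own.

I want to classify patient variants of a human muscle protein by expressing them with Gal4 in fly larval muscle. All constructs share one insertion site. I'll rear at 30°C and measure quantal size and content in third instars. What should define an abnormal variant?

Gal4 is my particle and the variant my tag. Against wild type, harmless variants could all look damaging, since the driver alone can cut quantal size by 35–40% and increase content by half. Nobody knows why.

Unlike background glow, this shift is a compensating synapse, and a variant could undo it, leaving content looking wild-type. Requiring a difference from both baselines would lose that variant.

So I'll rear wild type, heterozygous driver and the normal human construct alongside the variants. I'll judge expression effects against the driver, and variant effects against the driven normal protein. Because warmth plus impaired receptors can itself break compensation, I'll repeat release defects at 25°C, confirming expression there.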